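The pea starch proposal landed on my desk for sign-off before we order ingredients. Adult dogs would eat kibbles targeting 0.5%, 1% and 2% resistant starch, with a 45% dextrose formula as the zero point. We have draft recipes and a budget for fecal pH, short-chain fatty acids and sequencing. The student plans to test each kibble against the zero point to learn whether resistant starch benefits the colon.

I could see all three tests coming out significant for the wrong reason. Dogs eating that much sugar may develop diarrhea, presumably as water follows it into the gut. Their less acidic feces, scarce fatty acids and disturbed bacteria would make every pea kibble look impressive.

My main change is to build the control from pregelatinized starch and pilot it. I can't assume it works, and I know of no established safe dextrose dose to fall back on. I'll ask for stool scores of 3.5–4 (1 is liquid, 5 is hard), along with records of fecal dry matter, intake and weight.

The same check must come first in the final analysis. Any food causing diarrhea gets reported, and only tolerated foods enter our resistant starch comparisons. We'll assay the finished kibbles and contrast every pair.

I should also warn the student that this fourfold range is still narrow and may barely shift total acids or microbiota. Other groups' outcomes are mixed, with some finding benefits, so our own pilot and contrasts will have to decide.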